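Staining for phosphorylated synuclein is supposed to find protein deposits in the brain. But in mice whose synuclein carries a fluorescent tag, you can see deposits that the stain misses. For reasons unknown, they often lie in dying cells. Trust the stain, and you underestimate death.

Now think of myelin that has lost its axon. It can become bright pieces connected by faint membrane. A confocal microscope may show breaks there, probably because the connections fall below detection, while healthy neighbours look perfect. In each case, the method fails on the most affected material.

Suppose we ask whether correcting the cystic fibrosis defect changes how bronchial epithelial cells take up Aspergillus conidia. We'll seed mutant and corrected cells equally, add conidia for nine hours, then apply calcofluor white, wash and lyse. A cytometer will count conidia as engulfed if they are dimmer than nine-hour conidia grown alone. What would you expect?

Notice that we calibrate on undisturbed specimens and then judge disturbed ones, whose signal may have faded. Conidia grown alone are our healthy sheaths. Conidia on the epithelium are our unstained deposits, although suppressed needn't mean dead. With germination arrested, they probably offer less wall carbohydrate to the dye. Both lines could appear to engulf most conidia, and a difference in suppression could masquerade as a difference in uptake.

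A calcofluor-dim conidium can still be outside, however carefully you time the cell-free control. So label every conidium first, and give both lines the same serum. Fix, apply fluorescent wheat germ agglutinin at 5 µg/mL for half an hour, and take confocal z-stacks from top to bottom. Count a conidium as engulfed only when side views show it entirely within the cell.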